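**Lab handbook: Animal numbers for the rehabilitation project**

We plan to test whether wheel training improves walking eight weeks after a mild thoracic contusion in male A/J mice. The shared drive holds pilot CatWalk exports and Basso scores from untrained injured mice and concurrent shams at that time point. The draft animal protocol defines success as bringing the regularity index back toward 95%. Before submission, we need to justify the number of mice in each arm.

1. **Replace the endpoint before calculating anything.** Use girdle support as primary and four-paw support as secondary. Uninjured A/J mice may score only about 50% for regularity, with unusual print positions and short strides. The gap to 95% is therefore largely a strain trait. Even a fully effective treatment could appear to fail against that target, whereas support patterns can register the injury.

2. **Screen the pilot recordings.** Require plantar stepping and at least three uninterrupted crossings per mouse, since dragging and pauses distort contact times. Do not raise the impact to 60 kdyn to enlarge the effect, because A/J mice generally fail to regain plantar steps afterward.

3. **Derive one value per animal.** Girdle support is 100 × time on only the forepaw pair or only the hindpaw pair / total time analyzed. For four-paw support, use time on all four as the numerator. Average the crossings, which are not independent replicates.

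4. **Confirm that there is a deficit to treat.** Compare injured mice with the A/J shams using two-sided tests, because support could shift either way. Demote measures on which the groups look alike. Our preferred ranking rests on limited evidence in young adult males, so this local check matters.

5. **Check speed and Basso scores.** Slower mice spend longer on multiple paws, so see whether the difference survives speed adjustment. An unchanged gait measure alongside a persistent Basso deficit is probably insensitive.

6. **Size the arms for the treatment benefit.** For 80% power at two-sided α = 0.05, use n ≈ 16 × (SD/difference)² per group. Take SD from the pilot and use the smallest worthwhile shift toward sham values as the difference. Detecting half the injury gap takes four times as many mice as detecting all of it.

7. **Include concurrent A/J shams in the request.** They define what recovery means for this strain.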